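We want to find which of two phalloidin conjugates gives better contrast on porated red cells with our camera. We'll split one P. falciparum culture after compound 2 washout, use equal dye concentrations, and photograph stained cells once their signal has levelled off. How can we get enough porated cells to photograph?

Best answer: The obvious route is to block bursting with E64, which means drugging the process you're watching. Assay additives can distort rates, as when excess unlabelled metal slows the loss of tracer from bacteria. E64 can likewise make vacuole rupture and poration about twice as late, and hide timing differences between lines. Nobody knows why, and labs' findings vary, so for kinetics you would film without it and check it in a separate arm.

But a delay misleads only if the answer depends on when cells porate. Yours depends on their final staining, and a latecomer serves just as well. Wash into warm medium with E64, add one conjugate to each half, wait for steady staining, and compare signal against background.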